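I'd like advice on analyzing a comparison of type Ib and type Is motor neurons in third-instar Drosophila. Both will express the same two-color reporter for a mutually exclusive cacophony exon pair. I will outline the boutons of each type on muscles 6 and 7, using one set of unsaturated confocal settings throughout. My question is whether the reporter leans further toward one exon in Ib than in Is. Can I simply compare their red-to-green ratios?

Yes, you can. The comparison that causes trouble with these reporters is one made across parts of the neuron. They favor the dominant exon more strongly in terminals than in cell bodies, so setting Ib boutons against Is cell bodies would confuse location with cell type. Both of your measurements come from boutons, with the same construct and settings, so that mismatch does not arise.

Distinguish the two inputs by their morphology and a marker independent of the reporter. Outline the boutons, leaving out any bright fluorophore aggregates, and subtract nearby muscle background from each channel. Divide red by green for each terminal, then average by neuron type within each larva. Since each animal supplies both types, a paired comparison of log ratios is suitable, with larvae as the replicates.

Your question is relative, so you need no conversion to molar amounts, and imaging the nerve cord would add nothing necessary. Go ahead with the direct Ib versus Is comparison, and describe the result as a comparison of reporter ratios at terminals.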